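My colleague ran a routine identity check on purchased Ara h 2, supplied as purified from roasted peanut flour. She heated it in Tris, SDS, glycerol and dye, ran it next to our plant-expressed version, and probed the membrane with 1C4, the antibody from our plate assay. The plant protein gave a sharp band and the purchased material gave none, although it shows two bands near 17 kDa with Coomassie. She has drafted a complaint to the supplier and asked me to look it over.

The loading buffer contains no reducing agent. Under that condition, 1C4 can give no signal at all with natural Ara h 2 from roasted peanuts, although it still binds folded recombinant protein. Her control therefore shows that the reagents work, but it cannot show that the purchased protein would have been detected. Good performance on a plate and a disulfide-rich target are no grounds for skipping reduction. The complaint should wait until she has repeated the blot as follows.

1. Make a 4× buffer of 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a little bromophenol blue, plus a matching buffer lacking DTT. The DTT is the change that matters.
2. Divide both proteins between the buffers, using three parts sample to one part buffer. This gives 75 mM DTT in the reduced tubes.
3. Heat for 10 minutes at 95 °C. Load duplicate gels at 2 µg per lane, leaving a gap between conditions because DTT diffuses.
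4. Stain one with Coomassie and transfer the other to nitrocellulose. Block, probe with 1:1,000 1C4 and then 1:5,000 alkaline phosphatase anti-mouse antibody, washing after each, and develop with BCIP/NBT.
5. If pooled peanut-allergic sera are available, probe an extra membrane at 1:10 and follow with anti-IgE. Sera recognize several epitopes and depend less on sample preparation.

Two 1C4 bands at about 16–18 kDa in the reduced lane would support the supplier's label, whatever the unreduced lane shows. She should then make reduction her default. If the stain and sera are positive but 1C4 remains negative, she should question epitope recognition before alleging absent or misfolded protein. Band darkness will not tell her the relative amounts of the two preparations.

The evidence for this behavior is qualitative and its cause is unknown, so she should not blame roasting or assume that the plate assay is affected.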